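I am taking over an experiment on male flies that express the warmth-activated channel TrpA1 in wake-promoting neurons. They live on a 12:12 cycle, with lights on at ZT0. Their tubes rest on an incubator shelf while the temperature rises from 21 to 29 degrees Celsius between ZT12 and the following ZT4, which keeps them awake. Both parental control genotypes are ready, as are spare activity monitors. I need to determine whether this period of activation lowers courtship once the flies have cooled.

Two things would concern me if this were a standard overnight shaker experiment. Deprivation confined to ZT12-ZT0 tends to spare morning courtship, so a null result would say little. Also, a deficit after longer shaking might come from being knocked about, which calls for a control given the same total shaking in a shorter window ending at the same hour.

Neither applies here. The treatment already lasts 16 hours, and the tubes sit still throughout. With no mechanical dose to match, I can use the normal genotype-by-temperature design.

First, I will collect virgin males of the experimental genotype and both parental controls, keeping age and housing the same. I will randomly assign each genotype to warming or to a constant 21 degrees, starting with about 24 males in each of the six groups.

Second, I will return the warmed flies to 21 degrees at ZT4 and allow half an hour for cooling. Every male then gets 10 minutes with a decapitated virgin female, with all groups represented in each session.

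Third, I will score coded videos for the fraction of time spent courting. The same videos will give me walking speed, so I can tell whether poor courters are still mobile.

Fourth, siblings in the monitors will show how much sleep is lost and whether it rebounds, relative to the same hours before warming.

Finally, I will test the interaction between genotype and temperature, accounting for test day. Warmth can change behavior by itself, so the decline must be larger in the experimental males than in either parental control.

If it is, I will report that activating these neurons from ZT12 to ZT4 reduces subsequent courtship. That answers the question I was given, although the neurons could influence courtship by routes other than sleep.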